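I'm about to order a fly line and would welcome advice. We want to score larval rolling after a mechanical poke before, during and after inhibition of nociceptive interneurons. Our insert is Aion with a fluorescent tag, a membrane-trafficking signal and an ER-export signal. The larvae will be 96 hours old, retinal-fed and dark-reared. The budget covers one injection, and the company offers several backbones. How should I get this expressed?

Look at what the insert already does for you. It includes aids to delivery, and those can't be chosen independently of dose. A protein that arrives more efficiently does its job at lower production, while pushing both to their limits can upset the cells you hoped to leave normal.

For you, the targeting signals supply the efficiency and the backbone sets production. The strongest backbone would depress your "before" score, leave less rolling to suppress, and make "after" a return to an abnormal state.

Order a 5×UAS construct in pUAST-attB, inserted at attP2, and leave out Syn21 or similar boosters as a precaution. That is sufficient for trafficking-enhanced Aion to silence larval nociceptive interneurons, whereas 20×UAS impairs the response before any activating light. Nobody yet knows why. When the line arrives, first compare dark-reared, retinal-fed larvae with parental and no-retinal controls, and only then test inhibition and reset. A weak driver might need more expression, but raise it only if the baseline is normal and silencing falls short.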